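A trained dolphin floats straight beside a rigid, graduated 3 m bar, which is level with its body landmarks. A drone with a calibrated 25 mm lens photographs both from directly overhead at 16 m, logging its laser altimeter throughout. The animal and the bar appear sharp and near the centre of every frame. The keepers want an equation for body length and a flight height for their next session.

The usual approach is to fly low for detail, which can backfire when the laser supplies the scale, because a 0.35 m height error at 16 m shifts length by about 2%.

Here, however, the bar shares the animal's frame and level. At height H, with focal length f and pixel pitch p, an animal of length L spans n = Lf/(pH) pixels. A bar of length B spans b = Bf/(pH). Dividing gives L = Bn/b, so height cancels.

Keep flying at 16 m and multiply the pixel ratio by 3 m. Climbing would only sacrifice detail.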